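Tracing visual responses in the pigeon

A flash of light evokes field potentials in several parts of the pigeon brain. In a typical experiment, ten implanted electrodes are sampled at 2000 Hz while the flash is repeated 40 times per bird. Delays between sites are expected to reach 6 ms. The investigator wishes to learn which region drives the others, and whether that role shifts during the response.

It is customary to fit one General Linear Kalman Filter to all repetitions, with adaptation constants near 0.02. At high sampling rates, this combines rapid adaptation with numerous lags, so the model may reproduce the waveforms well while misidentifying the driver.

Instead, fit the repetitions individually. Choose an order spanning the longest delay, here 12, and set both constants to 0.02–0.05. With lag matrices A_r and sampling rate Fs, compute A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs). Squared partial directed coherence from j to k equals |A_kj|² / Σ_m |A_km|². Averaging it over repetitions and the band of interest damps chance connections, although peaks appear later than in a joint fit.

Where timing is essential and timescales are known, joint fitting can follow antialiased downsampling to 500 Hz, here with three lags.

These values have limited support and may need adjusting for birds. Vary them, check latencies and targets against physiology, and confirm that a known driver's lead in summed outflow has a 95% bootstrap interval above zero across animals.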